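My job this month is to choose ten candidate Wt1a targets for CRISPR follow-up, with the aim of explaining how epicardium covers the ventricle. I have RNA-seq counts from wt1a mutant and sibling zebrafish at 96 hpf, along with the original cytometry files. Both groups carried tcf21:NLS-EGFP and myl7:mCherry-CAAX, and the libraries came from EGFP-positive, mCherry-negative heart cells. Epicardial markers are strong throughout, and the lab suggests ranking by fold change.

First I need to find out where the cells rejected for being red sit in the heart. I'll image both genotypes at 96 hpf, using single confocal sections sensitive to faint mCherry, and tally green-only and double-positive cells by region. I'll also recover each sample's double-positive fraction from the cytometry files.

Part of the ventricular epicardium carries weak mCherry with these reporters, so our libraries probably lean toward the outflow tract. Losing wt1a reduces ventricular coverage while apparently sparing the outflow tract, which could tilt the mutants further. A gene might therefore top my ranking simply because its expression differs between regions. Strong epicardial markers offer no reassurance, since both regions express them.

If the rejected cells are epicardial, I'll request a new sort that retains them before we order guides. We should match ventricular coverage where possible and confirm that the chosen mutants still show the phenotype. Until then, I can't tell how large the distortion is, so my shortlist stays provisional and labeled as probably enriched for outflow tract epicardium.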